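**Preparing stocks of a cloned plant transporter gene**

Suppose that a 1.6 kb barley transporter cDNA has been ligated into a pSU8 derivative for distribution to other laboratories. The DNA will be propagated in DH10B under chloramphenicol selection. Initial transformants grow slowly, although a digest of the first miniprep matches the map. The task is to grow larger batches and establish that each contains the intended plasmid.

The most important choice is the antibiotic concentration. Firm selection seems prudent, but when an insert burdens the cell, even 25 µg/ml can favour plasmids that have captured the host element IS10. It enters between the promoter and coding sequence of the Tn9-derived cat gene, roughly 50 bp before the start codon, where its outward-facing promoters probably improve resistance. The plasmid gains 1.3 kb while the cDNA remains correct. IS10 has been reported in DH10B, although the listed genotype does not show it.

Proceed as follows.

1. Retain some starting DNA as a reference, and consider a host verified to lack IS10.
2. Transform afresh, using about 10 µg/ml chloramphenicol in all plates and broth. Include untransformed cells, and increase the concentration only enough to suppress them. Keep transfers few.
3. Digest each batch with enzymes that release the cDNA without cutting IS10, and size both fragments. A normal insert beside a backbone 1.3 kb too long suggests insertion. Two backbone bands that far apart indicate a mixture.
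4. Amplify across the cat promoter and sequence the product. IS10 bordered by a 9 bp duplication confirms the event.
5. To establish a working dose, maintain parallel cultures at 10 and 40 µg/ml for six days, diluting 1:1000 each day. Compare daily minipreps with the reference DNA and a stable control plasmid.
6. Replace any affected batch by growing an unaffected clone at the low dose.

Examine each transporter variant separately, since one amino acid change can alter susceptibility. Mild selection lowers the risk without abolishing it.

The evidence on dose is thin, and many constructs are unaffected. The behaviour is known for mutant ATPases and paired transfer origins, so extending it to a transporter is an extrapolation that step 5 will test. Continue to watch for ordinary deletions as well.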